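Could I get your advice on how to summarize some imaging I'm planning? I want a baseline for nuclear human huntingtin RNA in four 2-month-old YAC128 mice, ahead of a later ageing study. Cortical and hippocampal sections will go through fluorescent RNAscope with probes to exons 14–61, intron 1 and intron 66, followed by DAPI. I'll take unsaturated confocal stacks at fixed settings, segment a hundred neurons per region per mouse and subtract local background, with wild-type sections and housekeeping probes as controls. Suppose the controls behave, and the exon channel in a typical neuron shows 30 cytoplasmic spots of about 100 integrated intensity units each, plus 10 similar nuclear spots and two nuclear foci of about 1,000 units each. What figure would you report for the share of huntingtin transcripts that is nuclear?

The figure depends on how the two bright foci are counted. Treating every object as one transcript gives 12 nuclear objects out of 42, or 29%, but that equates a 1,000-unit focus with a 100-unit spot. Using the ordinary spots as the single-transcript standard makes each focus worth about ten transcripts.

One concern is that amplification across many probe pairs could make a single RNA look like a cluster. However, the same probes and chemistry act on the cytoplasmic transcripts, which give about 100 units each. Variable probe occupancy might plausibly change brightness two- or threefold, but a tenfold increase confined to the nucleus, alongside ten ordinary nuclear spots, is unlikely. The foci most probably contain multiple RNAs. Crowding could restrict probe or amplifier access and cause some undercounting, so the conversion is approximate. Even if each focus held 15 transcripts instead of ten, the share would rise only to 57%.

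The foci could also be transcription sites containing nascent RNA. That would affect their interpretation, but the RNA would still be nuclear. Overlap with the intron probes, particularly intron 66, will help distinguish unspliced RNA from retained mature message. Intron 1 alone is ambiguous because it also detects the short HTT1a transcript, which the exon 14–61 probe misses.

The figure to report is about 50%. Nuclear signal is 10 × 100 plus 2 × 1,000, or 3,000 units, against 3,000 cytoplasmic units, corresponding to roughly 30 transcript equivalents in each compartment. It should be labelled as the intensity-weighted nuclear share of exon 14–61 signal in the sampled cell bodies, calculated per neuron and summarized by region for each mouse. For the ageing baseline, it is also worth recording that the foci hold about two-thirds of nuclear signal and one-third of the total.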